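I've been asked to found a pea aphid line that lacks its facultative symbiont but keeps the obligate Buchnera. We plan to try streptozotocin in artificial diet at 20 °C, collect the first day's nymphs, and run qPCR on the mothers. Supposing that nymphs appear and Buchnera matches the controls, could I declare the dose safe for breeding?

Both observations would be substitutes for the thing I need, which is sustained reproduction. A drug can leave an essential partner intact while injuring the host, and the earliest young may be too far along to show it. Those first nymphs would have begun developing before treatment, so I could approve a dose that leaves no later founders.

Tsetse give me reason to check. There, 2.5–20 µg of streptozotocin per ml of blood shrivels the ovaries and stops births after one cycle, probably by direct toxicity, while obligate Wigglesworthia stays normal. Continuous feeding at 0.5 µg/ml keeps mothers productive and still gives offspring free of Sodalis.

I can't transfer those numbers to aphids. I'll run a dilution series, count successive batches of nymphs per surviving mother against untreated controls, keep and screen every batch, and take the lowest dose that combines cleared offspring with continued births.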